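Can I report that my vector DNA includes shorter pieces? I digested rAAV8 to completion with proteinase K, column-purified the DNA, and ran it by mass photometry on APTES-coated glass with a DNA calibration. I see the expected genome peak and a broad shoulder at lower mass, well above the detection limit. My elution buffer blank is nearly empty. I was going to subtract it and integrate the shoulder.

Yes, subtract the matched blank and integrate as planned. Divide the corrected shoulder counts by all corrected DNA counts, and report that as the fraction of detected molecules in the extract that are shorter than the genome.

Broad signals below 2 MDa become misleading when intact capsids repeatedly land on and leave bare glass, creating a background that buffer alone cannot reproduce. Your digestion and cleanup removed the capsids, so that source is absent. The blank is appropriate, and shorter DNA is the straightforward reading.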